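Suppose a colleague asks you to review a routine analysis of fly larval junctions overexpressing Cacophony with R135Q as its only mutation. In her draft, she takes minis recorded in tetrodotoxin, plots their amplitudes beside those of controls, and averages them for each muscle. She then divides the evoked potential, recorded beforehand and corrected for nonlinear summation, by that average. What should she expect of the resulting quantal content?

She can expect an ordinary, usable estimate. The ratio becomes doubtful when minis stay enlarged after giant events are blocked, since they might then contain several vesicles and inflate the divisor. That enlargement occurs with overexpressed Cacophony carrying S161L, with or without R135Q. Her channel carries R135Q alone, which does not produce it. Her existing plot should therefore show mutant minis resembling those of controls, and there is no call for extra low-calcium recordings. Approve the analysis, and have her report quantal content as planned.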